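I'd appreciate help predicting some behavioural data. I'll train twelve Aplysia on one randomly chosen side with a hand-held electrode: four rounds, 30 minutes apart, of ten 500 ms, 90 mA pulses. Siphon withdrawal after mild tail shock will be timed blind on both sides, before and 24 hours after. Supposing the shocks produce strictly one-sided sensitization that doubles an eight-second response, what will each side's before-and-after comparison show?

Comparing sides within an animal relies on each side having a separately modifiable sensory pathway. Aplysia, the animal in which this training method was developed, has that property: each side of the tail is served mainly by sensory neurons in the pleural ganglion on the same side. The siphon is a single organ, but the side being tested is set by where the tail is stimulated. Sharing an effector therefore does not force the two responses to change together, and four spaced rounds of strong shock are suitable for producing a memory lasting 24 hours.

Handling and electrode contact could conceivably alter the reflex independently of the current. General handling would affect both sides, whereas contact could mimic a one-sided effect. To change the interpretation, either would have to add or remove several seconds a full day later. Lasting sensitization normally needs repeated noxious stimulation, and gentle contact is far weaker than forty 90 mA pulses, so any contribution should be small.

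The test shocks could also habituate the reflex, or sensitize it if too strong. Again, the change would have to persist overnight and amount to a substantial part of eight seconds. A few mild, well-spaced stimuli are unlikely to do that, and any small drift would be visible on the untrained side.

The trained side should therefore rise from about 8 seconds to about 16 seconds, a gain of 8 seconds and an after-to-before ratio near 2. The untrained side should stay near 8 seconds, with a ratio near 1. With twelve animals and ordinary variability, the trained side should show a clear paired increase and the untrained side no systematic change. The difference between those two changes, about 8 seconds, is the direct measure of side-specific sensitization.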